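To count the viral genomes that start replicating in a plant cell, researchers supply two fluorescent versions and score cells showing both. Assuming that the colours contribute equally, when they don't, blames the shortage of two-colour cells on too few founders.

Pollutant uptake by plastic often begins with a burst. A single exponential forced through zero has no term for this, so its rate constant swells. In both cases, a false constraint corrupts an unconstrained estimate.

**Exercise.**

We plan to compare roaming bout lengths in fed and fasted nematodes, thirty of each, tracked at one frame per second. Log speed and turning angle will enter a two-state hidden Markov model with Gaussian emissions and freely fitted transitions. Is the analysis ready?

**Solution.** Thin Gaussian tails are the constraint, like equal shares or the zero intercept. Switching is the estimate that pays, like founder number or rate. Outliers survive the logarithm and each can force a switch, so bouts will be too short, perhaps unequally between groups. The plan needs revision.

Unlike the earlier cases, it is repaired by changing the shape and adding constraints. Use Student's t emissions with five degrees of freedom, one shared covariance and a switching probability fixed at 1/86,400 per frame. After convergence, run one unconstrained pass. Replace turning angle, unreliable in slow worms, with a reversal flag, and add acceleration, which follows speed during dwelling. Vary the switching penalty and report it, because durations can shift severalfold.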